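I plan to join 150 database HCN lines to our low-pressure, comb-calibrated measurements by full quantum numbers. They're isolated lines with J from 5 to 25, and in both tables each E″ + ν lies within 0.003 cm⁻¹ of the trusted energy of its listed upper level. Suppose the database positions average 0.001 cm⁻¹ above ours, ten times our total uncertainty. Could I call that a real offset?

Best answer: A difference means something only if both numbers describe the same thing, and joining on labels takes that on trust. It matters with HCN, because many HITRAN2020 lines have a wrong branch despite an intact position, intensity and lower state. Such a line gets paired with another transition.

That requires the listed upper J to be wrong, which would leave E″ + ν about 3J cm⁻¹ or more from the listed level. Over your range, the miss would exceed ten wavenumbers. Your entries all agree within thousandths, so their upper J values are right.

Join on the quantum numbers as planned. The result you describe would be a real systematic difference between the database and your measurements for these lines, and you can report it with its uncertainty.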